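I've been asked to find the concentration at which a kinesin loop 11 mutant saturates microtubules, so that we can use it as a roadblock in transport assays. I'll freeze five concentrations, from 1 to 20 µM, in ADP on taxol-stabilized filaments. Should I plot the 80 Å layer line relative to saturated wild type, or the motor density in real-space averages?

The first option counts molecules through their arrangement. Whenever detection hangs on a further property like that, samples lacking it are undercounted. I remember that a Cas13d enzyme can disrupt many bystander genes while leaving ribosomal RNA, a common damage indicator, intact, possibly through different substrate preferences.

My further property is rigidity, which either the mutation or ADP might change. With wobbling heads, the curve would level off well below wild type. I would think that a full lattice still had gaps, and might abandon a good roadblock.

So I'll plot density, since the line confounds order and occupancy. I'll add bare microtubules, sum segments without picking decorated ones, scale to the wall, and integrate far enough out to catch smeared heads. Bare will be zero and saturated wild type one. That scale needs validating, so I'll run the same concentrations by co-sedimentation in the ADP buffer, with microtubule-free blanks. Wherever density is high and the line weak, I'll write "bound but disordered".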